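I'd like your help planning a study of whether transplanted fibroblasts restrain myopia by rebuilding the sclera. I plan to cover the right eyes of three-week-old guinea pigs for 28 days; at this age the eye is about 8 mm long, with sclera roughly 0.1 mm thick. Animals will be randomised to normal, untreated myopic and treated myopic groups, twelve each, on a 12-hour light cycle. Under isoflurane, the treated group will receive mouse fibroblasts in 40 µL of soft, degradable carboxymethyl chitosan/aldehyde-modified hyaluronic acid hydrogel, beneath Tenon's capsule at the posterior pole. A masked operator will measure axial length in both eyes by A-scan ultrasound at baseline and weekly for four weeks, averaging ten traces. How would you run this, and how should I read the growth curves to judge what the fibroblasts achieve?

Slower elongation in treated eyes would seem to show fibroblasts rebuilding sclera. However, an 8 mm eye holds roughly 270 µL, so you are placing about 15% of its volume behind a very thin wall. Even soft gel, confined under Tenon's capsule, could flatten the posterior pole, and 0.1 mm would matter when induced elongation is only a few tenths of a millimetre.

Add a randomised myopic group receiving 40 µL of gel alone, measure immediately after injection too, and examine scleral thickness and collagen at the end. Immediate shortening would indicate mechanical displacement. Your present curves cannot separate cells from carrier, so credit the fibroblasts only with restraint beyond the gel-only curve.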